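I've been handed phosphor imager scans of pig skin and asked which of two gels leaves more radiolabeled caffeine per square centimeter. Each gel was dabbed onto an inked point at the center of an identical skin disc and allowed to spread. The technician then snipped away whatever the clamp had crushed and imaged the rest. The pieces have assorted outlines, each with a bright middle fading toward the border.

I can't simply average each piece. Snipping removes faint skin, so heavier trimming raises the mean while lowering the total. If one gel softens skin and more gets crushed, that alone could make it the winner.

I'll overlay the scans on their ink points at one scale, intersect the tissue masks from both gels, and divide each piece's calibrated activity inside that shared patch by its area. I'll list whole-piece means alongside, since an advantage that fades on matched skin suggests unequal trimming. I can't speak for anything outside the patch.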